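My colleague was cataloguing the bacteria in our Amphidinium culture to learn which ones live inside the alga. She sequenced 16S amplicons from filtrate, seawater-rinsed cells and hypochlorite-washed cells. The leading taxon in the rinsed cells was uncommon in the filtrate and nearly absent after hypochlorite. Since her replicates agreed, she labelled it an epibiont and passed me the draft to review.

Reading loss after bleach as surface residence is customary, but it can misclassify endosymbionts. An internal bacterium can drop from roughly a third of reads to under 5%, perhaps because bleach reaches its DNA or because it has a plentiful extracellular stage. Both effects would repeat across replicates. The evidence is narrow, and real epibionts decline too. I advised her to give both percentages and write "closely associated, location unresolved" until she had checked confocal sections using a taxon-specific fluorescent probe and an antisense control.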